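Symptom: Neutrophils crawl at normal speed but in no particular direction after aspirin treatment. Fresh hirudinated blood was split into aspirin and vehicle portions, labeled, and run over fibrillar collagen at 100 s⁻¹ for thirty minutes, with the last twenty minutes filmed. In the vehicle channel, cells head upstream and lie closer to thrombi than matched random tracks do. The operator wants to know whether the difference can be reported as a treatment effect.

Neutrophils keep their upstream preference while flowing whole blood feeds growing thrombi. Movies taken after a buffer wash or with the pump stopped can therefore show aimless cells regardless of treatment. Here, filming fell entirely within blood perfusion at 100 s⁻¹, so that explanation does not apply, and the vehicle cells steer as expected.

Proceed with the usual comparison of crawling speeds and step angles, paired by donor. Report that aspirin reduced the upstream bias while sparing speed. The perfusion protocol needs no change.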